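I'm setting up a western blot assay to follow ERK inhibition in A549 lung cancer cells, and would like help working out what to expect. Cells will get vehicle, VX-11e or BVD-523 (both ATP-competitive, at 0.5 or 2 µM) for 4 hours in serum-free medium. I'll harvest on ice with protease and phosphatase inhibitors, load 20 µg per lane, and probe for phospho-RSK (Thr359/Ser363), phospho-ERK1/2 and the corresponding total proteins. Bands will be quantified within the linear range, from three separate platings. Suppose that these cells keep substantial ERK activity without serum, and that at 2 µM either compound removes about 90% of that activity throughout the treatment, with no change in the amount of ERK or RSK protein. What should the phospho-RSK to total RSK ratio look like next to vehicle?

ERK phosphorylates RSK at the Thr359/Ser363 linker sites, so this signal follows ERK activity. Four hours is ample for phosphatases to clear existing phosphate, and your vehicle cells retain enough activity to provide a good baseline.

Could these ATP-competitive compounds be acting on RSK itself? To mislead you, that would have to change phosphorylation at these sites, but they mainly report the upstream kinase. Blocking RSK's ATP site would chiefly affect its own substrates, and a 90% loss of ERK activity already accounts for a large fall. Phospho-ERK, meanwhile, may persist or rise, since MEK can still phosphorylate inhibited ERK and negative feedback is relieved.

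With total RSK unchanged, the phospho-RSK to total RSK ratio should be far below vehicle for both compounds at 2 µM, roughly 10 to 30% of control, allowing for background and imperfect proportionality. At 0.5 µM, expect a similar or smaller reduction.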